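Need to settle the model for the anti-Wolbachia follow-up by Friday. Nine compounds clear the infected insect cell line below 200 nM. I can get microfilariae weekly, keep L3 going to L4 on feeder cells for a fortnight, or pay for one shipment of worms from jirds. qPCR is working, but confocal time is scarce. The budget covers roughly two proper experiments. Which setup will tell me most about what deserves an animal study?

Use microfilariae to rank all nine, then spend the shipment on adult worms for the best three, with qPCR as the readout for both. Adults are the closest match to what you need to treat, while L3 to L4 cultures confound depletion with variable moulting and effects on the feeder cells.

1. Treat about 8,000 microfilariae per well for six days at 50 nM, 500 nM and 5 µM, with four or five replicate wells. Include vehicle and 5 µM doxycycline, and measure Wolbachia wsp copies relative to worm gst. Score motility too, since rapid killing suggests a different mechanism. Advance compounds that match or beat doxycycline at lower concentrations.

2. Treat adult females for seven days at two concentrations, ideally within achievable plasma levels, refreshing drug every two days and using the same controls. Aim for eight to ten individually extracted worms per group, because bacterial loads vary widely. Fix a few extra and save the confocal for the finalists' ovaries, where surviving bacteria can seed rebound.

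Before ordering adults, check that doxycycline gave clear depletion in the microfilariae, and extend treatment if it didn't, since bacterial DNA lingers. If the shipment falls through, repeat the microfilarial assay with a short exposure and washout to find the fastest compounds.

Get solubility and microsomal stability data before committing animals, as poor exposure can sink your most potent compound.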